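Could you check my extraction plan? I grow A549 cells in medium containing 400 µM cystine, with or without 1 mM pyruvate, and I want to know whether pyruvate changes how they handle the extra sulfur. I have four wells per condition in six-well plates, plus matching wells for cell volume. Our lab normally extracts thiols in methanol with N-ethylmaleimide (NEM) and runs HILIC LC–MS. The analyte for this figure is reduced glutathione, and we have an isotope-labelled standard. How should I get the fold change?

An NEM adduct reports the thiol that was free plus any that reversible complexes release during extraction. This matters for cysteine, which pyruvate binds as a thiazolidine. NEM pulls that reaction backwards and can hide a fall in the free pool. Comparing free cysteine would therefore call for an extraction without NEM and measurement of its stable triose phosphate conjugates.

Your analyte, however, is glutathione. Forming the thiazolidine requires a free amino group next to the thiol, and in glutathione that group is part of a peptide bond. Pyruvate cannot store it in this way, so your usual extraction is right. It also protects the thiol from oxidation.

1. Measure total cell volume in the matching wells for each condition.
2. Prepare cold 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate at pH 7.
3. Place the plates on ice and wash twice with ice-cold saline.
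4. Scrape each well into 500 µL of the solvent.
5. Centrifuge at 17,000 × g for five minutes at 4°C, and vacuum-dry 350 µL of the supernatant.
6. Reconstitute in 40 µL of 80% methanol per µL of cell volume. Vortex, centrifuge again and transfer to vials.
7. Cap your labelled glutathione with NEM and spike every sample to the same concentration.
8. Run HILIC LC–MS in random order, confirming the glutathione–NEM peak by retention and fragmentation against the standard. Check that the signal is in the linear range and that little uncapped glutathione remains.
9. Divide each peak area by that of the labelled standard, then divide by the mean ratio for the wells without pyruvate.

Report the result as the fold change in reduced glutathione per cell volume, and repeat on independent cultures to estimate its uncertainty.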